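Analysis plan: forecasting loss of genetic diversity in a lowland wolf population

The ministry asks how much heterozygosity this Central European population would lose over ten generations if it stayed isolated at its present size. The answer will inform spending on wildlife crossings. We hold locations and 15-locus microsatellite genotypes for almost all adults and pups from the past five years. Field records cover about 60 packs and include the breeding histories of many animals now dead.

The fraction lost will be calculated as 1 − (1 − 1/(2Ne))^10, so the forecast rests on effective size, Ne. Pups sampled at home overrepresent siblings and need thinning, and the distance used matters greatly. Removing kin more widely ought to raise Ne, yet beyond territory scale it can cut the estimate by a third or more, inflating the projected loss by roughly half.

1. We will set a first-degree relatedness threshold by simulating pairs from our allele frequencies.
2. We will thin qualifying pairs only within one home range, about 10-15 km, and run COLONY's full-likelihood method with the appropriate mating system.
3. We will check against Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of lifetime offspring gaining territories, from completed lives. The pack count provides a rougher check.
4. Because evidence for the drop is thin, we will also report estimates and sample sizes at narrower and wider distances.

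The forecast will use the distance that best matches demography.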